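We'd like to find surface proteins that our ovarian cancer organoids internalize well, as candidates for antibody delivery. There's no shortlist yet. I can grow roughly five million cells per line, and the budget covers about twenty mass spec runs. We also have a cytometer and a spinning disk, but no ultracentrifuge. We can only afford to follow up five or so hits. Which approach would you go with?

I'd use cleavable surface biotinylation, followed by warming, stripping and mass spec. It measures internalization without a shortlist or an ultracentrifuge.

Release organoids with cold recovery solution and break them into small fragments without trypsin. Label with 0.5 mg/mL sulfo-NHS-SS-biotin for 30 minutes on ice, then quench with glycine. Warm for 30 minutes, strip with fresh, cold 100 mM MesNa, and quench with iodoacetamide. Lyse, capture on magnetic streptavidin, wash stringently and digest on the beads for DIA analysis.

Spend eighteen runs on two lines in triplicate, comparing total surface, warmed and stripped, and ice-only stripped samples. Use the other two for an input pilot, since five million cells split nine ways is marginal. If coverage is poor, bank several harvests. Beforehand, check with fluorescent streptavidin that labeling reaches the basolateral surface and stripping removes it.

Leftover surface biotin mimics uptake and varies between labs, so compare both stripped samples on the cytometer after fixing and permeabilizing. If background is substantial relative to uptake, try masking both while intact with 25 µg/mL free streptavidin for 30 minutes on ice. Wash thoroughly before lysis and check that background falls.

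Subtract the ice-only control peptide by peptide, then rank hits well above that background by internalized fraction, abundance and low normal tissue expression. Test your best five with antibodies against extracellular epitopes, using a pH-sensitive dye on the cytometer and lysosomal colocalization on the spinning disk. Antibody binding can change trafficking, so finish with a toxin-conjugated secondary killing assay.

If the internalized signal is too weak, profile only surface proteins across more lines and let the antibody assays establish uptake.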